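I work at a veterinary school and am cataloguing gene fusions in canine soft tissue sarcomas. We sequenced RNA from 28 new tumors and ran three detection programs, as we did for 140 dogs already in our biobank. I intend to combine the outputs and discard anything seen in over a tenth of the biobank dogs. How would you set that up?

Fusion programs can differ more than tenfold in how many calls they make, so combined counts mostly reflect the noisiest, whose errors can make a real fusion seem commonplace. Keep the program's name on every call. First select new pairs backed by two programs. Then count a biobank dog only when two agreed in one sample, and divide by 140. Apply your cutoff to that fraction, provided true drivers are much rarer. If just one program reports a pair habitually, judge it by the other two. This adjustment is unproven in dogs, so check that PCR-confirmed fusions survive.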